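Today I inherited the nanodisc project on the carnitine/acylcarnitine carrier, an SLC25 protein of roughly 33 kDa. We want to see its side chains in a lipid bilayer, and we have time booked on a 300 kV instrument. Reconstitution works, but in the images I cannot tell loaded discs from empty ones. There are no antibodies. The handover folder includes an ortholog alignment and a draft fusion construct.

Normally I would fuse BRIL and add its Fab, but those junctions can flex, leaving a sharp Fab beside a blurred carrier. A nanodisc will not fix that. Instead, I will borrow the helix 4–5 loop that a nanobody recognizes on uncoupling protein 1, if mine is of similar length, poorly conserved and mutation-tolerant. I will transplant it with its supporting residues and no linkers, engineer the nanobody's framework to accept NabFab, and add the Fab and elbow-binding nanobody. The evidence is slim, so I will confirm activity, coelution in discs and helix detail early.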